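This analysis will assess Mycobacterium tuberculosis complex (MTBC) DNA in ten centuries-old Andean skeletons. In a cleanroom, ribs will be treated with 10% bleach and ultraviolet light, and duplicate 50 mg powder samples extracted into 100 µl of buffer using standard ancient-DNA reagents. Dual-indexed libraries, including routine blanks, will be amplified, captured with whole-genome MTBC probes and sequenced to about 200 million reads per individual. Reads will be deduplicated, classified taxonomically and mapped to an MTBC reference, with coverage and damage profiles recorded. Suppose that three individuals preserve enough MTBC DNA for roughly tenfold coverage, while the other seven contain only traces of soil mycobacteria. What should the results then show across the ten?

Tenfold coverage of a 4.4 Mb genome takes roughly 900,000 unique 50-base fragments, or only about 50 femtograms of DNA. Your 200 million reads would sample each fragment about twenty times even at 10% on target. Unique molecules will therefore run out before reads do, and weak libraries will be sequenced down to their background.

That makes mycobacterial DNA in reagents worth considering, since a few genomes' worth would rival the target by mass. However, it would come from environmental species, much of it would be too long to enter an unsheared library efficiently, and capture and stringent mapping would favour its conserved regions. It could supply much of the sparse mycobacterial signal in the seven negatives, but imitating a positive would take hundreds of thousands of damaged, MTBC-specific fragments spread across the genome. Neither reagent nor soil mycobacteria can plausibly provide those.

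Deep sequencing also exposes index misassignment. At a rough rate of one in 100,000 with unique dual indices, 100 million MTBC reads would leak about a thousand. These would look authentically ancient, but would give only around 0.01-fold coverage, a thousandth of the real signal.

You should see a clear split. Three individuals should show roughly tenfold, broadly even coverage, MTBC-specific assignments, few mismatches apart from damage, and short fragments with terminal C-to-T changes, agreeing between duplicate extracts. The other seven should show highly duplicated reads covering little of the genome, piled over conserved loci such as the rRNA genes, with more mismatches and mainly genus-level or non-tuberculous assignments. Some may show damage, since soil DNA also ages. Report those seven as MTBC not detected, and attribute their mycobacteria to soil only where they differ from blanks that were captured and sequenced to saturation too.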